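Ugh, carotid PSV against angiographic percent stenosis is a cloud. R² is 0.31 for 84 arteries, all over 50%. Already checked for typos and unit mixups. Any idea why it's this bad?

Probably much of it is your restricted range. Dropping everything below 50% removes the easy contrast between normal and diseased arteries, and PSV scatters widely among tight stenoses, so 0.31 needn't mean anything is broken. I'd check these in order:

1. The relationship isn't straight. PSV climbs steeply, then falls near occlusion. Plot a loess curve, set aside near-occlusions with distal collapse, and refit using log PSV.
2. Percent stenosis is a noisy reference. Make sure it's all NASCET, have a second reader remeasure about 20 blind, and try minimal lumen diameter or area.
3. Flow differs between patients. Contralateral occlusion raises PSV, while tandem lesions and low cardiac output lower it. Try the ICA/CCA ratio, which cancels some of this.
4. Lesion shape differs. Eccentricity changes the peak velocity at a given diameter, and beyond about 7 mm, longer lesions tend to run faster. That doesn't hold everywhere, so measure total length on the angiograms and check your residuals against it. If they rise with length, fit PSV against length divided by minimal area, using densitometric area if available. Expect plenty of scatter to remain.
5. Acquisition varies. Flag angles above 60 degrees, calcific shadowing and long gaps between tests.

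The quickest way to separate these is to pull the ten largest residuals and read their images side by side, looking for what they share.

If it's still a cloud, report sensitivity, specificity and ROC area for 70% stenosis, allowing for patients who contribute both arteries. PSV can classify usefully even when it predicts the exact percentage poorly.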